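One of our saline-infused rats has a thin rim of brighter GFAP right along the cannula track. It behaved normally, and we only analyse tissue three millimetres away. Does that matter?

No, a thin rim of brighter GFAP is the normal astrocyte response to a cannula, and it appears with saline too. It usually fades within a few hundred micrometres, so it should not affect tissue three millimetres away.

Keep the rat in the analysis, and use the same sampling distance in every group. If GFAP in your analysis region looks like that in the other saline animals, no further checks are needed.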